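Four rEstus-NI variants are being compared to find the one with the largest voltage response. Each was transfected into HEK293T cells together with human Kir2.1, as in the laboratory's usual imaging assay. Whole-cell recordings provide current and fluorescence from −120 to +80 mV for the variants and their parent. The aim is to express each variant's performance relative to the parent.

These recordings arise as voltage drives the sensor between bright and dim states. Normalized to −120 mV, each cell follows

F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)),

where k is the slope factor. Kir2.1 lowers the amplitude A and raises the midpoint Vh, even without conducting, so better clamping cannot restore them.

Define ΔF = F(−120) − F(+80) and L = 1 − ΔF(with channel)/ΔF(alone). Dividing a variant's response by its parent's then gives

observed ratio = true ratio × (1 − Lvariant)/(1 − Lparent).

The channel cancels only when the losses match, but they depend on single mutations and channel expression. If the parent loses half and an equally good variant loses a fifth, the variant appears 0.8/0.5 = 1.6 times as good.

The remedy is therefore to make every L small. Record all five sensors alone to obtain their true ratios. For the imaging assay, try Kir2.2, titrated against measured resting potential, and repeat the curves. Fit each cell, distrusting nearly flat traces, and adopt that channel only if L and the Vh shifts are small and the ranking survives.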